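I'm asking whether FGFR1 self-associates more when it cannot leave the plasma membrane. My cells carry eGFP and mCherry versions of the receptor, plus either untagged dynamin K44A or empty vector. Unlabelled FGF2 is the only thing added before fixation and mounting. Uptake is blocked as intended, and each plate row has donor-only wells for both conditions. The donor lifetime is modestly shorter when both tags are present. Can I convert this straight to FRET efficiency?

Yes. That conversion misleads when a treatment contributes its own light. Dynasore, for example, can remain through fixation and washing and imitate strong FRET, even against a drug-matched reference, so it calls for blanks and an anisotropy check. You blocked uptake with untagged dynamin, which adds no fluorophore.

Calculate E = 1 − τDA/τD, taking τDA from cells with both tags and τD from the corresponding donor-only wells in the same row. Then compare K44A with empty vector across your independent replicates.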